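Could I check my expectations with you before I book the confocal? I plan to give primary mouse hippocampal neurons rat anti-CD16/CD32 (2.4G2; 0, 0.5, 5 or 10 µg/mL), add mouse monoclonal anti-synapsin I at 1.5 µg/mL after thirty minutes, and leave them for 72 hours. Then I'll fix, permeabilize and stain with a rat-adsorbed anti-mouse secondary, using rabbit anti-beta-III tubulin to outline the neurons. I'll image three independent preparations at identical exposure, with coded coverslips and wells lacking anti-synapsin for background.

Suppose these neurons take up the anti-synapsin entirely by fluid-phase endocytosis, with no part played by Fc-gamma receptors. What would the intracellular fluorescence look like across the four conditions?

I start from the fact that 2.4G2 blocking was developed for leukocytes, where antibody binds a limited number of Fc receptors. Your hypothetical neurons simply drink the medium, so uptake depends on anti-synapsin concentration and the volume swallowed.

Could the extra antibody compete anyway? It reaches almost a sevenfold excess, which might matter at a saturable binding site, but fluid uptake has no such site. It would have to change endocytosis itself, and 10 µg/mL is only about 70 nM, a tiny addition to the protein in ordinary neuronal medium. I would dismiss that.

I also wonder whether the secondary could see internalized rat IgG, making fluorescence rise with dose. Rat adsorption should make that negligible, and your wells without anti-synapsin would reveal it if they include the highest blocker dose.

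Finally, receptor assays benefit from concentrating antibody on the cell, whereas fluid uptake at about 10 nM is inefficient. Even after 72 hours the signal may be faint, though equally so in every condition.

I would expect essentially the same background-subtracted fluorescence at 0, 0.5, 5 and 10 µg/mL, probably as modest intracellular puncta, with no dose-dependent decline. That flat result is informative provided the unblocked signal clears background.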